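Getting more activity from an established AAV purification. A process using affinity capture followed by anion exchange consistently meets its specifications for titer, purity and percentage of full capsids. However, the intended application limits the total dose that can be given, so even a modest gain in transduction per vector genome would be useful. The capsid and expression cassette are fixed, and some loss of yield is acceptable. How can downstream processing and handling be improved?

My best bet is a narrower anion exchange cut, chosen by potency. Full capsids vary in activity, and those that are deamidated or expose the negatively charged VP1 N-terminus tend to elute late and may be less active while still passing your specifications. I would work in this order:

1. Resolve the late material before cutting. For AAV8 on a quaternary amine monolith, use 10 mM MgCl2 in both running buffers, since without magnesium it largely overlaps the full peak. For other serotypes or columns, compare 2, 5 and 10 mM. Split the full peak and late material into six to eight fractions, exchange them into one buffer, and compare dose responses at matched vg. Drop weak fractions, using a shallower gradient or lower load if they still overlap.
2. Shorten time near pH 9, which accelerates deamidation. Adjust the load just before use, collect into neutralizing buffer, and keep holds cold.
3. Use the mildest affinity elution that works, screening pH 3.0 to 3.5, and neutralize immediately.
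4. Check for partial genomes by AUC or two-ended ddPCR, since they can count toward dose without expressing. If they are substantial, consider a density gradient, accepting harder scale-up. CsCl won't remove the late fulls, which band with normal ones.
5. Limit aggregation with ionic strength around 200 mM or above, include 0.001% poloxamer 188, and freeze single-use aliquots at −80°C.

If potency is flat across the peak, compare retains from each step to locate any loss, then try an earlier harvest, since capsids also age in culture.

A modest gain is easily lost in assay noise, so titer samples together, run them beside current product on replicate plates, and confirm across three lots.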